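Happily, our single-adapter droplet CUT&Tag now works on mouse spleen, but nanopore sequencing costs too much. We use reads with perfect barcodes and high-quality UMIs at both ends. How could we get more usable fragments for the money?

Your cheapest gain is probably to relax that filter and reprocess the reads you already have. At 98% base accuracy, two 16-base barcodes are both perfect only about half the time, before any UMI filtering. Rebasecall in super-accuracy mode, then match against the barcodes confidently seen in that run, allowing one or two edits provided the runner-up is at least two edits worse. Let the two ends correct each other, and accept one good end when the other is unreadable. If droplets can hold several barcodes, group those that repeatedly pair up before rejecting conflicting ends as chimeras.

I'd also drop the UMI requirement and deduplicate on cell plus both insertion coordinates, allowing a few bases of slack. Independent fragments rarely share both ends within a cell, and repeated priming can give one fragment several UMIs anyway. If you still need UMIs, expect most reads tagged at both ends to carry the same one twice, probably because strands fold back and copy their own tags. Reverse-complement one and take a quality-weighted consensus where they nearly match, keeping reads with clearly different UMIs too. Check that rescued reads have a similar fraction in peaks to the strict set, and that B and T cells stay distinct.

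Next, downsample and plot unique fragments per cell against reads. If the curve is flattening, sequence less per library and pool more samples. If many reads are primer dimers, repeat the bead cleanup, checking that you retain mononucleosome products.

If the curve is still climbing, use PromethION flow cells, which usually cost several times less per base than MinION, and load by molarity, since short molecules need plentiful ends to keep pores busy. Check that MinKNOW's minimum read length is 20 bases so short products are saved. If pore occupancy remains low, try concatenating amplicons into molecules of several kilobases and splitting them computationally, taking care to assign each junction barcode to the right insert.

For mostly sub-700-base libraries, also price up short-read sequencing. You can ligate Y adapters onto your amplicons, though the identical ends warrant a pilot with extra PhiX, and reads must be long enough to clear the tags. Keep nanopore for when long fragments or repeats matter.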